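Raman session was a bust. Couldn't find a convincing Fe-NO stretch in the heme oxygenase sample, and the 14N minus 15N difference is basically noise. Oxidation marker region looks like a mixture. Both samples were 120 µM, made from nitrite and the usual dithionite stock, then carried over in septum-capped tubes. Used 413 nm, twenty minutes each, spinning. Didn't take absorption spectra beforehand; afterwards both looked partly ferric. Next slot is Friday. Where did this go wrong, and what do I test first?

My best bet is that little nitrosyl formed because the dithionite stock had decayed. It must reduce both heme and nitrite, so a weak stock explains the mixture and the missing isotope shift. Oxygen entry comes next, then laser damage. You can separate them in that order, mostly by absorption before Friday.

1. Test the preparation first. Compare the usual stock with fresh dithionite in degassed, mildly alkaline buffer, using about 2 mM with 1 mM nitrite and anaerobic protein. Expect the ferric Soret near 405 nm to move to about 416 to 419 nm. If neither works, add NO gas or a NONOate to reduced protein.
2. Rehearse the journey with a good sample and rescan after the same delay. Returning ferric heme means a leak, so use flame-sealed or valved tubes, or prepare beside the instrument.
3. On Friday, start at 1 to 2 mW, keep spinning, and save one-minute scans. An oxidation marker that changes with time or power indicates photochemistry, so defocus, lower the power or average fresh samples. Freezing is the fallback.

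Look around 550 to 570 cm⁻¹ for a 15N downshift of very roughly 10 to 20 cm⁻¹. The band can be weak even in good samples, so split one reduced batch between isotopes, bring spares, and record absorption before and after each run.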